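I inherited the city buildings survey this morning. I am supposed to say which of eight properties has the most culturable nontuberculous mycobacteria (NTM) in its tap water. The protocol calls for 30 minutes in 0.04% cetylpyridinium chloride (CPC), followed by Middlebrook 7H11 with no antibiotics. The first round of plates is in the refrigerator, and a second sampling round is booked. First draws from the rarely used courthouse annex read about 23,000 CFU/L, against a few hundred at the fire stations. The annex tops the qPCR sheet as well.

Ordinarily I would divide colonies by volume and sort the buildings, but that assumes CPC leaves only mycobacteria. It merely cuts down their competitors. If the annex water began with a large population, fewer than one colony in ten might be NTM, while a busy, clean tap could give three in four or better. My biggest number may be my weakest.

I am tempted to lean on the qPCR. However, standing water can accumulate NTM and other bacteria at once, so I could see this agreement even if hardly any colonies were mycobacterial. Heterotrophic plate counts would warn me more reliably.

For round two, then, I need those counts and a disinfectant residual for both first-draw and fully flushed water. Several thousand CFU/mL would worry me, and a hundred or so would not. Those are loose guides that I must check against my own isolates. I will plate several annex volumes, aiming for 1–300 colonies, and try an antibiotic-containing medium alongside after checking its recovery.

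The essential job is finding out what grew, and I can start today. I will pick at least 10% of each sample's colonies using random grid positions. If twenty picks contain no NTM, the share could still be about 3/20, so I will pick more.

Next come bead beating and MALDI-TOF, with the mycobacterial library and a mycobacterial positive control. My sheet needs separate columns for NTM, other organisms, unidentified isolates and failed subcultures. Anything unidentified gets an acid-fast stain or sequencing.

Then I will multiply each presumptive count by NTM isolates over isolates analyzed, using only that sample's picks. I will report both counts with the denominator and redo the ranking.

If the annex falls, I cannot call it clean. Competitors may have covered NTM, CPC kills some, and qPCR sees dead cells too. I would show both measurements and describe that culture as compromised.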